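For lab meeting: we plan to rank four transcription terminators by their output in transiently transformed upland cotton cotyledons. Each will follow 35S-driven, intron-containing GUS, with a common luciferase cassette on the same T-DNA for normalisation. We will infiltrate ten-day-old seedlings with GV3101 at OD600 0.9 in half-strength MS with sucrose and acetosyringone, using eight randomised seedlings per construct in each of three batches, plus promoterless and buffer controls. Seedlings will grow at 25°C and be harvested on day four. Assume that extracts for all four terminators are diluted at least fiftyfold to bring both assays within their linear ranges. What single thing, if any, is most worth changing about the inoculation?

The most plausible way for the inoculation to mislead you is through dose. An OD600 of 0.9 can deliver many T-DNA copies per cell, which might saturate expression or provoke silencing, and terminators differ in how well they protect transcripts from silencing. However, that density is within the usual range for cotton cotyledons, all four constructs receive it, and day four is a normal harvest time. Saturation would mainly compress differences, while protection from silencing is part of the transient output you are ranking. It would limit extrapolation to stable lines, but gives you little reason to lower the dose here.

The opposite worry is that cotton transforms less readily than Nicotiana benthamiana, so you could end up ranking noise. That would argue for a more virulent strain, a different infiltration buffer or a silencing suppressor. But if every extract needs at least fiftyfold dilution to come within range, delivery is already ample. The dilution also reduces interference from gossypol and other phenolics, and a suppressor could erase real differences between your terminators.

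Bacterial expression cannot plausibly explain the GUS signal because Agrobacterium cannot splice the intron, and your promoterless and buffer controls will reveal background. Any bacterial luciferase should be small beside such strong plant expression. Patchy infiltration and differences between cultures are largely cancelled by carrying both reporters on one T-DNA, with 24 randomised seedlings per construct across three batches to average out the remainder. Readthrough into the luciferase cassette could affect the ratio, but that depends on construct layout and no change of inoculum would cure it.

Finally, acetosyringone and sucrose support virulence induction, and 25°C is below the temperatures at which T-DNA transfer falls off badly. I would change nothing about the inoculation, since it carries little risk of distorting your ranking. Go ahead as planned.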